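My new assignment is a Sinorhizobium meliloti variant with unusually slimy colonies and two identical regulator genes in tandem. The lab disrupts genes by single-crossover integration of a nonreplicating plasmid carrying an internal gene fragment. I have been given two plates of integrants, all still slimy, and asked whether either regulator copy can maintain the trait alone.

The natural first move is to score more integrants and take their agreement as redundancy. But my plasmid fits both copies, and recovery could favor one so heavily that I never see the influential copy disrupted. I will locate each insertion by long PCR from the plasmid to either the unique outer flank or the repeat junction, and confirm that the duplication remains. If both classes exist, I will compare them. If one is absent, I will compare the copies' upstream regions with reporters, treating stronger activity as a lead that still needs a knockout.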